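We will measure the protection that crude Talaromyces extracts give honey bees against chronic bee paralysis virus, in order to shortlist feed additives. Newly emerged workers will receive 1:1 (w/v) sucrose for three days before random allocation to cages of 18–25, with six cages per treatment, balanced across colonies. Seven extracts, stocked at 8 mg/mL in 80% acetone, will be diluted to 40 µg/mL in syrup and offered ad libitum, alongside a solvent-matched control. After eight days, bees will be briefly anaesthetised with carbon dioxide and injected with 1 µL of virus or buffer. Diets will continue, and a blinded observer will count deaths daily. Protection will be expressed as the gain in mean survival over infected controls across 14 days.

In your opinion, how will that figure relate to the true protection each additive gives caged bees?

Let's trace what separates a treated cage from its control. The 200-fold dilution leaves 0.4% acetone in both, and both receive the same anaesthesia and injection, so those stresses should not create an apparent benefit.

Could an extract change survival without affecting the disease? It might nourish, poison or deter feeding. At roughly 20–40 µL of syrup daily, each bee gets only about 1–2 µg of extract, which is nutritionally trivial. Toxicity or deterrence would have to be substantial to rival a lethal infection, and we would see that in deaths before injection or in buffer-injected bees on the same diet. Weighing feeders would also reveal avoidance.

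We should also consider the 14-day window. It misses later survival gains, but injected virus typically causes paralysis and death within about a week, so we should capture most delays. We would mainly understate the benefit of an extract that left many bees alive at the end.

We can therefore expect the figure to be a fair estimate of protection in caged bees over those 14 days, and a sound basis for shortlisting. It applies to this dietary concentration and an injected challenge, so we would test the best extracts against contact transmission next.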